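A sluggish bacterial extract for cell-free protein synthesis is easily blamed on too little sonication. It may have had too much, since activity falls beyond the best energy, possibly because harsh disruption releases interfering nucleic acids and debris.

Likewise, disordered mineral on peptide-coated enamel may be blamed on the coating when the growth solution is too concentrated. Uncontrolled precipitation probably overwhelms the coating's guidance. In both, excess passes for inadequacy.

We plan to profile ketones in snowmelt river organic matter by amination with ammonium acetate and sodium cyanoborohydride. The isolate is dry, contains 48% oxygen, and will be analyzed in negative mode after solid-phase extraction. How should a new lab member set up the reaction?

Any step with adjustable intensity may be overdriven and then resemble one barely driven at all. Here dose replaces sonication energy or mineral concentration, and overshooting hides ketones. For unknown reasons, 50/10 ammonium/hydride equivalents per oxygen gives about half the nitrogen-containing signal of 10/2. An overdosed sample has no known rescue.

1. Dissolve 2 mg, containing 0.06 mmol of oxygen, in 1 mL of anhydrous methanol under argon.
2. Add 0.6 mmol of ammonium acetate, then 0.12 mmol of cyanoborohydride after 30 minutes.
3. Include fivefold lower and higher doses and reagent-free controls.
4. Stir for 48 hours, evaporate, acidify in the hood, and extract.
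5. Keep the dose giving the most nitrogen-containing signal and extracted nitrogen. Extend to 168 hours only if extra conversion justifies lower carbon recovery.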